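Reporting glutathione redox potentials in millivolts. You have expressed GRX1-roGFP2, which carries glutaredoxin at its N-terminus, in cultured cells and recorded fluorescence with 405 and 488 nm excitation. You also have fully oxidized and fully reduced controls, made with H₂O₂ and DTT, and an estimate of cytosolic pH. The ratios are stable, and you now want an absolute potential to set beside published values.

The usual approach is to enter roGFP2's customary midpoint of −280 mV, but for this fusion that makes every result about 10 mV too oxidizing. Although a catalyst cannot move an equilibrium, attaching a domain changes the sensor protein and can alter the stability of its disulfide.

**Remedy.** Use the midpoint of your exact construct. Ideally, titrate free and fused proteins side by side in degassed reduced/oxidized DTT buffers (standard potential −323 mV) at pH 7.0, allowing 2–3 hours. Otherwise, take −290 mV for GRX1-roGFP2. Evidence for that value is limited, so your own titration is the best check.

Convert each background-corrected 405/488 ratio, R, using endpoints measured in cells:

OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]

Here, k is oxidized divided by reduced intensity at 488 nm. At 25 °C, in mV:

E = −290 + 12.85 ln[OxD/(1 − OxD)] − 59.16(pH − 7)

Trust only readings between roughly 10% and 90% oxidation, and report the midpoint and pH. Differences measured with one construct need no revision, because the offset cancels.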